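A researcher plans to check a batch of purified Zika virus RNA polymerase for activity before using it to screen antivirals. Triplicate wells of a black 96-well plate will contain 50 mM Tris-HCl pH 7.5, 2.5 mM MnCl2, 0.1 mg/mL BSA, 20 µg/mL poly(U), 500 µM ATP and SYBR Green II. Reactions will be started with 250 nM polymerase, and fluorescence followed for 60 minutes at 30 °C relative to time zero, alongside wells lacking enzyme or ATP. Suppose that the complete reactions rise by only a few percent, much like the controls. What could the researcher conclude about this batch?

Let's start with what has to happen in the well. The polymerase must bind poly(U), initiate without a primer and make poly(A), and the dye must get brighter as a result. Tris at pH 7.5, BSA and 30 °C are reasonable, manganese supports this kind of initiation, and we have ample ATP. The BSA should also limit loss of enzyme to the plastic.

The dye is the ingredient with a second job. SYBR Green II binds RNA tightly, including single strands, and here it meets the template before the enzyme does. We have roughly 60 µM of template nucleotides, and working dye concentrations are probably in the micromolar range. That could put several dye molecules on each long strand, with more binding to the nascent duplex. Primer-independent initiation is slow and fragile, so the dye need not coat the RNA completely to suppress synthesis. Substantial inhibition is a realistic prospect, and neither control would reveal it, since both are flat anyway.

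We also have to consider what we divide by. Dye bound to the template contributes fluorescence at time zero, and this stain is not selective for duplex RNA. Whatever synthesis survives may therefore give only a small fractional rise. With no known-active enzyme on the plate, we can't distinguish either effect from a dead preparation.

So we can't conclude that the batch is inactive. An active batch could well give this trace, and the dye's presence during the reaction is the first suspect. We should run the same reactions without dye, stop samples with EDTA at zero and 60 minutes, and then add it, alongside a known-active batch if available and a poly(A):poly(U) standard. An enzyme- and ATP-dependent rise would clear the batch. For continuous screening, we could then validate a less inhibitory dye such as SYTO 9. Only failure in a readout shown to work would count against the enzyme.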